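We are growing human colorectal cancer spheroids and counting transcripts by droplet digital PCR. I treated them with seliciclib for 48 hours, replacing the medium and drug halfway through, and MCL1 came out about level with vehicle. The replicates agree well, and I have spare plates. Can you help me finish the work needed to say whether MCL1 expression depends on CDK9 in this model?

A flat endpoint count can arise because a transcript never moved, or because it fell and came back. With inhibitors like yours, MCL1 can drop within hours and return within a day, even while CDK9's target, Ser2 of polymerase II, remains poorly phosphorylated. Inhibition itself can also fade, as it can in zebrafish given fresh flavopiridol daily. Precise counting at 48 hours cannot distinguish these histories.

Use your spare plates to harvest treated and vehicle spheroids at 2, 4, 24 and 48 hours, splitting each harvest for RNA and protein. The early wells matter most. Count MCL1, and probe for phospho-Ser2, total polymerase II, CDK9 and a loading control. At each time, divide normalised phospho-Ser2 in treated spheroids by that in vehicle.

Judge dependence from the first counts taken with this ratio clearly under one. If MCL1 falls there, treat its return as possible rebound, whatever the last blot shows. Timing in spheroids may differ from that in flat cultures. Since seliciclib also inhibits CDK2 and other kinases, confirm by depleting CDK9 genetically and measuring the protein removed.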